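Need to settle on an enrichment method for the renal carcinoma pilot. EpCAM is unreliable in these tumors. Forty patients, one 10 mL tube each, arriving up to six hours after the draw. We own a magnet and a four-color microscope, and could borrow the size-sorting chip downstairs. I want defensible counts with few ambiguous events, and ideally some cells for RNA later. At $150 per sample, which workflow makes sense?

I'd use magnetic negative depletion followed by slide staining. It needs neither EpCAM nor large tumor cells, leaves cells usable for RNA, and avoids depending on borrowed equipment for forty patients.

1. Collect in EDTA and keep at room temperature. Process on arrival and record the delay, since aging granulocytes increase background.

2. Use a whole-blood kit that removes granulocytes as well as other leukocytes, such as EasySep Direct CTC. Alternatively, lyse the red cells and use CD45 plus CD66b beads. Check that the beads suit your magnet, and do two separations.

3. Settle the product onto adhesive slides, fix in 4% formaldehyde for ten minutes, and permeabilize with 0.1 to 0.2% Triton.

4. Use your four channels for DAPI, pooled CAIX and pan-cytokeratin, nuclear PAX8, and pooled CD45, CD66b and CD31. That last channel excludes the neutrophils and endothelial cells behind many ambiguous calls. CAIX mainly covers clear cell tumors, so record histology.

5. Count intact, exclusion-negative cells positive in both tumor channels, and report single positives separately. Lock the thresholds using about ten healthy donors, and have a second reader score candidates blind.

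6. Before enrolling, spike 50 to 100 renal carcinoma cells with confirmed marker expression into blood and hold it for six hours. Aim for consistent recovery above about 60 to 70%.

Allow roughly $80 to $100 for depletion and $40 for staining and plastics, but get quotes and budget for controls too. Borrow the chip if background remains too high to review, testing it on split spiked samples because it can lose smaller tumor cells. If beads cost too much, price RosetteSep with a density gradient.

Counts will often be low or zero, so use the whole tube for counting. For RNA, the simplest option is a second draw from positive patients, picking live cells into lysis buffer and storing them at minus 80°C. If redraws are impossible, validate RNA in situ hybridization on spiked slides beforehand.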